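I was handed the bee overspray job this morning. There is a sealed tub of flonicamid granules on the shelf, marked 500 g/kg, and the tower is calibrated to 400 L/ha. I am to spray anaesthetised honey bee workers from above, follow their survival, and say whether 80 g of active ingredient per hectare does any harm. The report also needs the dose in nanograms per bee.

My first thought is to weigh 0.40 g into a litre. But that takes the 500 g/kg on trust, and a seal doesn't prove it. Content can be something like a quarter low or approaching 40% high, and neither my balance nor the tower would tell me. With a weak tub, I could declare a rate harmless that I never applied. The evidence behind that range is slim, so I can't use it to correct anything. I need this tub's value.

First, then, I'll send three representative portions for validated liquid chromatography against a certified standard. I want acceptable recovery, agreeing replicates and a rerun of anything odd.

Next comes the recipe. Grams of product equal 1000 × target g/ha × litres mixed, divided by the product of deposit in L/ha and assayed g/kg. For my one-litre batch, that reduces to 200 divided by the assay result. Should it come back at 425 g/kg, I'd weigh 0.47 g.

On the day, I'll sample each stirred solution as I load it, so that analysis can catch settling, breakdown or a mixing slip. If the chemists are busy, I'll freeze aliquots with spiked stability controls and correct the rates later. I'll also weigh discs straight after spraying them, ahead of the series, midway and at the end, expecting 4 µL/cm².

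My conclusion will rest on analysed concentration (g/L) times measured deposit (L/ha), and I must see that reach 80 g/ha. If nobody can do the chemistry, I'll ask for the lot certificate, mark the rates as nominal and add a higher treatment.

Finally, ng/bee is about 10 × delivered g/ha × 1.05 cm², giving 840 ng at a true 80 g/ha. That apparent exposed area suits anaesthetised workers sprayed from one side, but can vary by roughly half either way between products. For a dose specific to these granules, I'll freeze extra bees immediately after spraying and have their residues measured.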